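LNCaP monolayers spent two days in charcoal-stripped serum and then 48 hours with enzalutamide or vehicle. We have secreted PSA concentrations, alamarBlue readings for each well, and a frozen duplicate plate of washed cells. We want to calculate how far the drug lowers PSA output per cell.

Blank-subtracted fluorescence is cell number times dye reduction per cell. With everything relative to stripped-serum vehicle, F = N × R. Dividing PSA by fluorescence therefore gives (PSA/N)/R.

Under these conditions, enzalutamide can raise F while DNA and ATP hold steady or dip. R then exceeds one, so that division exaggerates PSA suppression. Cell-free blanks cannot correct this, because the extra reduction requires cells.

Measure DNA in the duplicate plate to estimate N, and report relative PSA divided by relative DNA. Calculate R = F/N at each dose to check the bias.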